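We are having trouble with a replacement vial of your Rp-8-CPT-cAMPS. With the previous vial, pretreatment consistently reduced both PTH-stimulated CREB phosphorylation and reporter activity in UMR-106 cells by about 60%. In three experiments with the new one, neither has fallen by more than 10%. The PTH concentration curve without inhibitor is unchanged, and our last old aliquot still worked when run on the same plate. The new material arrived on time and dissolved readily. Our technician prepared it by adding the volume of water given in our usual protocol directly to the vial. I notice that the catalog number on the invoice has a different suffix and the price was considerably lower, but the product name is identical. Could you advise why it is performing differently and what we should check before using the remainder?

The likeliest explanation is that the new vial is a smaller pack, so your usual volume of water produced a more dilute stock. A different suffix and lower price both fit, and your side-by-side test shows that the cells and assay are working. We would need the two full catalog numbers to confirm this.

Please compare the amounts on the two labels or certificates of analysis, including the units, as this compound can be sold by mass or in micromoles. For the sodium salt, 1 µmol is about 0.5 mg. Divide the new amount by the volume added to obtain your actual concentration. For example, a 1 µmol vial prepared as though it held 5 µmol would give one fifth of the intended dose.

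You can also check by UV absorbance. Dilute the stock to a nominal 30 µM and read it near 282 nm in a quartz cuvette, alongside an identical dilution of the old stock if any remains. The ratio of the readings gives their relative concentrations. This would also reveal material lost on the cap, which is worth preventing by spinning vials before opening.

If the stock is simply dilute, the remainder should be usable. Relabel it, increase the volume added to reach your usual final concentration, and match that volume in the controls. If this would add more than a few percent water to the medium, concentrate the stock by freeze-drying or in a vacuum concentrator without heat. Confirm activity with one phospho-CREB experiment, and treat the three earlier runs as tests at a lower dose. We also suggest specifying a concentration rather than a volume in your protocol.

If the concentration proves correct, or the vial held less than stated, please set the remainder aside at −20°C. Send us both catalog and lot numbers, your storage details and the same-plate comparison so that we can investigate the lot and discuss a replacement.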